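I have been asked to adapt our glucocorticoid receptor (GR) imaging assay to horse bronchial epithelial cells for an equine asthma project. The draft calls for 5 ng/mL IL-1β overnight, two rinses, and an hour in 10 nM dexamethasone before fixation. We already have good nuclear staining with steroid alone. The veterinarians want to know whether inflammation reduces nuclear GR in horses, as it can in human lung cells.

Those two rinses mean that the cells meet the steroid without IL-1β. In human lung epithelial cells, the drop of roughly 30% appears to need cytokine both beforehand and during the challenge. I could get a flat result from this draft and wrongly blame the species.

So I will put IL-1β back with the dexamethasone. I need four steroid arms, all rinsed identically: no cytokine (S), overnight only (P), challenge only (C), and both periods (B). Vehicle and cytokine-only wells go alongside. For each horse, I will express nuclear intensity as a percentage of S and calculate (B − P) − (C − S). A consistently negative value would mean that the two exposures inhibit more than additively. I will also record cytoplasmic and total GR, since receptor loss could dim the nucleus too.

My working guess is P near 100 and B near 70, but that rests on one human line, and horse cells may hold the effect longer. Comparing P with B will tell me, provided that B itself shows inhibition.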